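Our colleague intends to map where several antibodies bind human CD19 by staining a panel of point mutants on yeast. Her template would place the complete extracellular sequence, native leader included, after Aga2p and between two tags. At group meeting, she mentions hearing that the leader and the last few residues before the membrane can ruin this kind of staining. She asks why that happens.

Those segments do cut both tag signals sharply and leave hardly any conformational binding. In all likelihood they interfere with folding as well as display. Their hydrophobicity could clump the fusion inside the cell, though membrane sticking or cleavage might instead keep it from the surface. Her template would therefore offer almost no binding for a point mutation to remove. She should compare templates with and without each segment, measuring tags and binding and preserving needed epitopes. She should take the best, normally P20 to P278, and stabilize it before mapping if antibody staining stays faint.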